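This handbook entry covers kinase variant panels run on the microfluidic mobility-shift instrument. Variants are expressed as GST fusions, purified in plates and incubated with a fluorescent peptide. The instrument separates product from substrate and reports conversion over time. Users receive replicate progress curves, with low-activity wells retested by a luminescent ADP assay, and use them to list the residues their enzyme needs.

Retest a variant under a second tag before classifying its residue, and do this ahead of enlarging the panel. A tag can affect a mutant while sparing wild type, and both instruments will faithfully report that effect.

1. Purify variant, wild type and kinase-dead control together as GST and MBP fusions, so that handling is matched. Make independent batches to estimate preparation noise.
2. Cleave an aliquot of each and remove the tag. This tests the kinase alone, although differences acquired during expression may persist.
3. Record initial rates with equimolar enzyme, because plateaus conceal defects. Measure autophosphorylation alongside, since peptide conversion does not report it.
4. Compute (variant rate − dead rate) / (wild-type rate − dead rate) per format, so each has its own reference.
5. Enter "required in vitro" for uniformly negligible activity and "substitution tolerated" for uniformly retained activity. Enter "construct-dependent" for disagreement exceeding batch noise, and investigate stability, aggregation and loop phosphorylation.

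This precaution rests on limited evidence, so log how often formats disagree. Mark single-tag calls as provisional and name the tag.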